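Slow change and no change are indistinguishable at first, so an endpoint chosen for rapid cases underestimates the others.

Many human stem-cell models of the blood-brain barrier tighten within two days. Their mouse counterparts take about a week, for reasons unknown, and are wrongly judged leaky if tested when the human cells would be ready.

Reactive bone ceramics can leave red blood cells intact through a standard short test, yet rupture many over a day, possibly by steadily altering the liquid. In both cases, an early observation is mistaken for a final property.

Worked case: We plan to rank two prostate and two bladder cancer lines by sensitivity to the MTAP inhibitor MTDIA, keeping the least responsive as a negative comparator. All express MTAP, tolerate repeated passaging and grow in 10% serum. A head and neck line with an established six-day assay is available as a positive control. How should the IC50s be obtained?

The only ready-made endpoint belongs to a rapid responder, as with the human barriers. A flat curve at that point would be as inconclusive as the briefly spared blood cells. Slow lines would sink in the ranking, and a sensitive one might become the comparator.

Prostate lines unresponsive at six days can reach nanomolar IC50s by day 12, possibly because increased MTAP protects them initially. The bladder lines' timing must be established afresh. Cross inhibitor doses from 1 nM upward with 0, 10 and 20 µM methylthioadenosine (MTA), refreshing every 48 hours. Count and replate on days 4, 8 and 12, normalising to matching MTA-only controls, and extend while IC50s are falling. Report each with its duration and MTA concentration, and appoint a negative comparator only if it stays flat for the entire course.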